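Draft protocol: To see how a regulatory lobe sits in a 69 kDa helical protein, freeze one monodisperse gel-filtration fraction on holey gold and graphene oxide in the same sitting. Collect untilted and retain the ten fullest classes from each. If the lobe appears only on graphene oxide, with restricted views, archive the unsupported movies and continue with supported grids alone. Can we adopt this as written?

Comments: Batch variation would be most readers' first explanation for such a difference, but both grids receive the same fraction at the same time. The weak point is selection by head count. Ranking groups by size shows the majority over and over, while a distinct minority, split among small groups or blended into large ones, never makes the list.

All ten unsupported classes could thus lack the lobe even though some particles retain it. Those particles might show it from directions that graphene oxide seldom allows, and archiving them would leave its position needlessly uncertain. Recovery is established for only one protein, so replace the last instruction with a search that measures what your sample holds.

1. Process the graphene oxide data alone and identify the lobe's density.
2. Restore the full unsupported stack and remove the well-populated lobeless classes.
3. Repeat 2D classification with more classes until it reveals no additional complete views. Keep even small classes with lobe and secondary structure, and do not leave this choice to 3D classification.
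4. If the orientations are complementary, merge the intact sets, remove duplicates and refine. Select more strictly if the lobe weakens.
5. If useful views are present but scarce, collect more untilted data in the thinnest unsupported ice containing particles.
6. If the search cannot supply them, test 30–35° tilts. These cost signal and may not help, so require clear new views and a better map before continuing.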